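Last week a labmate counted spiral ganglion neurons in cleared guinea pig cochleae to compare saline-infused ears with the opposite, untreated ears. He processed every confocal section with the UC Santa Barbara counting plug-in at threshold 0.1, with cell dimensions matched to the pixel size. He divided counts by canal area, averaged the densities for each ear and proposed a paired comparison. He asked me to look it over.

His analysis can go ahead. The ITCN plug-in inflates neuron counts substantially when it runs at threshold 0.0, as the copy on the official ImageJ website reportedly always does. He used the Santa Barbara version at 0.1 throughout, which should land close to a manual count. Applying the 0.63 correction meant for 0.0 would wrongly remove over a third of his neurons. He should keep the densities, make the usual blind spot check by hand, run the paired comparison and state the source and threshold in his methods.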